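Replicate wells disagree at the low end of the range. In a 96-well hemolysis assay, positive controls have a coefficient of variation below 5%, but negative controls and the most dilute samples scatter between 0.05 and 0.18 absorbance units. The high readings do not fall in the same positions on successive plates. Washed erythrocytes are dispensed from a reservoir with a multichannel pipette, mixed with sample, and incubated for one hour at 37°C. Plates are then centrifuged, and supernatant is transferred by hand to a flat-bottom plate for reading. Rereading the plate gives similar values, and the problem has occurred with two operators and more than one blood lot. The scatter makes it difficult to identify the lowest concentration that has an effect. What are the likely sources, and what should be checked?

The likeliest source is stray red cells picked up during supernatant transfer. A few intact cells add substantial absorbance to a clear well, while fully lysed controls have none to carry over. That also fits the random positions and stable rereads.

Check a high well under a microscope, or read the plate at 650 to 700 nm, where hemoglobin barely absorbs but cells scatter light. Then respin and reread a few high supernatants. If the readings fall, pellet in V-bottom plates at about 1,000 g for five minutes with a gentle brake, and promptly transfer only half the volume, slowly and from a fixed height. A second spin and transfer is the fallback.

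Bubbles are next, and they can also survive a reread. Inspect the wells, use reverse pipetting and briefly spin the reading plate. A buffer-only transfer will show whether bubbles or the plate itself contribute.

If high wells remain high after respinning and have little signal at 700 nm, suspect real lysis from rough mixing or Triton splashes. Mix gently, add Triton last with fresh tips, and separate those wells from the negatives.

Once the scatter settles, run at least eight negative wells and use their mean plus three standard deviations as your detection threshold.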